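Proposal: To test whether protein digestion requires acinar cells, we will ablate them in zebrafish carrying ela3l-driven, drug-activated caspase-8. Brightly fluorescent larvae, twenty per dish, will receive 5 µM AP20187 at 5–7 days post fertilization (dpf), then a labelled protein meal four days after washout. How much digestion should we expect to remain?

Review: Possibly more than a fish without acinar cells could manage. You rely on one promoter to reach an entire developing population, and cells at the wrong stage tend to be missed. Human neural grafts, for example, can silence a reporter as they mature, hiding some neurons from the experimenter.

Your missed cells are probably the youngest, which activate ela3l after washout. Expect about 6% of the tissue to remain and soon start regrowing. Any digestion it supports would be wrongly credited to other organs.

Despite their brightness, acinar cells proliferate rapidly until about 7 dpf, so ablation should wait for that growth to slow. Please treat at 7–9 dpf, which gives virtually complete loss. Offer the meal two to four days after washout, while recovery is stalled, and confirm absence with a nuclear reporter.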